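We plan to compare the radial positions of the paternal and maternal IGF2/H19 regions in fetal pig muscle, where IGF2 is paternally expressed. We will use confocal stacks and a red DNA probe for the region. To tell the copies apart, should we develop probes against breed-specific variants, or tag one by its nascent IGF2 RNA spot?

Tagging a source by its product fails when the product settles elsewhere. Natural killer cells, for example, acquire CD3 from T cells they touch and get mistaken for them. In your tissue, H19 RNA has a comparable problem: most single spots lie away from both loci, probably after migrating, and report only where the RNA is.

Your transcript, however, is IGF2, whose spots are known to adjoin their locus in this very tissue. Variant probes are unnecessary, so use the RNA tag. Develop it with tyramide before denaturing, call the adjoining DNA signal paternal and the other presumably maternal, and measure both positions from the DNA signals.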